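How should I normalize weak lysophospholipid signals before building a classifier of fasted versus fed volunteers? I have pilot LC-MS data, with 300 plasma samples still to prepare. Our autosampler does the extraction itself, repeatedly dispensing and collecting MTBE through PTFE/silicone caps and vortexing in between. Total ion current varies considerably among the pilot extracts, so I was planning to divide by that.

Your total ion current may contain a lot of septum material. Repeated punctures split the PTFE, and vortexed MTBE leaches polysiloxanes from the silicone, inflating your denominator and potentially suppressing lipids. Check fully processed blanks for peaks separated by 74.019 Da. Extract the remaining samples under plain PTFE discs, using a conical, side-port needle to prevent coring. Expect roughly a hundredfold less polysiloxane, but verify this with blanks, as evidence is limited. Discs do not reseal, so work promptly at about 4°C. Then normalize to labeled standards added before extraction.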